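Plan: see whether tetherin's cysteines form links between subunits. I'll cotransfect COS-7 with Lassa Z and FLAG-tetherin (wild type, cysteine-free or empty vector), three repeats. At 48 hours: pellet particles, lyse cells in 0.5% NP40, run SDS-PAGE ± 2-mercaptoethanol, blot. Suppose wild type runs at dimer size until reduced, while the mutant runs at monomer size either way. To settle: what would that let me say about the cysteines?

Two comparisons carry the argument. Wild type with and without 2-mercaptoethanol differs only in reduction, so the shift identifies a reducible link. Wild type against mutant then tests whether that link requires tetherin's cysteines, with the empty vector establishing that the bands are FLAG-tetherin.

One concern is that SDS does not treat the two proteins equally. It separates noncovalent partners while leaving disulfide-linked ones together, so the mutant could pair through its coiled coil in cells and still run as a monomer. That is quite plausible, and it would undermine a claim that the cysteines are needed for any association. The question here concerns covalent links, however, and removing noncovalent contacts is exactly how the gel tests for them.

Another difference is that only wild type can oxidise after NP40 lysis, so that artefact would not cancel against the mutant. To explain the result, though, it would have to convert essentially all the protein into one discrete dimer during handling. Tetherin's ectodomain cysteines pass through the oxidising endoplasmic reticulum and lie along a parallel coiled coil, making formation in the cell much more likely. Adding roughly 10 to 20 mM N-ethylmaleimide at lysis is a cheap safeguard. Altered glycosylation of the mutant could shift or broaden its band, but would not explain the wild type halving in apparent size upon reduction.

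The result would support the conclusion that tetherin forms disulfide-linked dimers and that one or more of its cysteines are required for those links. Homodimers are the natural reading given the size, and co-precipitation of two differently tagged versions could confirm the partner. It would not identify which cysteines participate, show that the mutant is monomeric in cells, or establish whether the links matter for restricting Lassa Z particle release, which requires the separate comparison of pelleted and cellular Z.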